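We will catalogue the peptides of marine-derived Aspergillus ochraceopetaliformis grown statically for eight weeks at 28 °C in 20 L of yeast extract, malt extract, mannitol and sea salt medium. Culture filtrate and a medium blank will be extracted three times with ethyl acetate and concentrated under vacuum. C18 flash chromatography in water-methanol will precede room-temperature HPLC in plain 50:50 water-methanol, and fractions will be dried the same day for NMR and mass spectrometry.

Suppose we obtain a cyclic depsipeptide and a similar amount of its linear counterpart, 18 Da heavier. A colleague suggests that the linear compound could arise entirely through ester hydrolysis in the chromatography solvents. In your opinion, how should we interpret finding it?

An extra 18 Da fits an opened ester, but it doesn't tell me when the water was added. If I imagine our catalogue turning out wrong despite a clean blank, the unseen step would be conversion of the cyclic peptide, since the blank contains none to convert.

Could that happen during chromatography? I would need roughly half the material to open within hours, at room temperature, without added acid or base. Ordinary depsipeptide esters are far too stable for that. I would also expect such a reactive ester to undergo methanolysis, giving a product 32 Da heavier, and to keep opening whenever the purified compound was rerun. Ethyl acetate extraction and vacuum concentration are similarly mild, so I doubt the workup could account for this much.

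Going further back, I reach eight weeks in water at 28 °C, with fungal hydrolases and a pH free to drift. That offers much more opportunity for ring opening. The synthetase could also release the linear acid directly by using water in place of the cyclising hydroxyl. Either route puts the compound in the culture before we touch it.

I would therefore catalogue the linear peptide as a real constituent of the eight-week culture, and regard formation entirely in the chromatography solvents as very unlikely. I would leave open whether it is released directly or formed from the cyclic compound in the broth. If my colleague wants a demonstration, LC-MS of fresh filtrate should already show both.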